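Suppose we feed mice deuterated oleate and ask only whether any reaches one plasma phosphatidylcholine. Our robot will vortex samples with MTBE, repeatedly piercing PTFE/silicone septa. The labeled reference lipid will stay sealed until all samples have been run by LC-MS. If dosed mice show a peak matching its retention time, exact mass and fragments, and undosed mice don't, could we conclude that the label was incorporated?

Best answer. Carryover from the reference would be most people's worry, but you will open it only afterwards. You do have solvent sloshing over a broken protective layer, which allows the underlying material to leach out. Here MTBE will extract polysiloxanes through the fractured PTFE, and they can weaken lipid signals and divert fragmentation scans. That is why sensitive profiling calls for plain PTFE discs, with over a hundredfold less of this background, and a conical side-port needle that avoids coring them.

To mislead you, though, the contamination would have to create your evidence. It can hide a lipid, but it cannot supply a deuterated phosphatidylcholine's retention time, mass and fragments, only in dosed animals. You are asking about presence, given a positive result. So yes, you could conclude incorporation, using the septa you have.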